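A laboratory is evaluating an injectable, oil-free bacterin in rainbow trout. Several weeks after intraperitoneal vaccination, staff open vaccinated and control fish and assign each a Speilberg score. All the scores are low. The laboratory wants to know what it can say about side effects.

1. Most people would first declare the vaccine harmless. Why is that premature?

Low scores establish only minimal adhesions. Pigment enters at grades 5–6, but trout often develop it without adhesions, even after plain bacterin.

2. How should the fish be scored?

Grade pigmentation and adhesions separately from 0 to 3 (none, single, moderate, extensive), inspecting the fat beneath the injection site. Compare with uninjected and buffer-injected fish.

3. What would those scores still miss?

They miss fluid and microscopic fibrin. Record distension and fluid, and stain sections with martius scarlet blue.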